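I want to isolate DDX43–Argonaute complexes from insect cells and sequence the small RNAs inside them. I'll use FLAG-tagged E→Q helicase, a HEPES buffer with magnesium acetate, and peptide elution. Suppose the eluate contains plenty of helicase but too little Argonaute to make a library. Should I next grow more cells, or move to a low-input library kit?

Both options take it for granted that an enzyme unable to finish its cycle is the best bait for its partners. But halting catalysis and retaining a protein are separate properties, and one substitution can achieve the first at the expense of the second.

That happens with DDX43. The motif II change that traps Vasa complexes leaves DDX43 able to clamp RNA with ATP, but it recovers Argonaute less well than wild type does. Why is unsettled, and whether added ATP would rescue recovery is unknown. You could end up scaling up a poor bait and believing the complex rarer than it is.

Go to full-length wild type, so that complexes assemble normally, and try arresting them as you break the cells. Use 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, adding neither magnesium nor ATP. Hydrolysis needs magnesium, so chelation may prevent release. Bind for an hour at 4°C and wash three times in that buffer.

Some helicase partners require nucleotide and others are driven off by it, so also try 5 mM magnesium acetate in place of EDTA, with and without AMP-PNP. Make your libraries from whichever condition gives the most Argonaute per recovered helicase above the negative control.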